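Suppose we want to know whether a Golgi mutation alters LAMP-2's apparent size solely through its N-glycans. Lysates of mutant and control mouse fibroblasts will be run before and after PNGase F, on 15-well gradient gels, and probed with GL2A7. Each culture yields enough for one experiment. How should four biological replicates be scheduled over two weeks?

The whole schedule assumes that one probe will follow its target through a chemical conversion. Yet recognition depends on local features, and variants without them drop out of the record. In genome sequencing, the introns of a duplicated gene can diverge until short reads no longer align, making a complete copy appear intronless.

Here the stripped protein could be what drops out. The analysis asks whether two bands converge after digestion, and empty lanes cannot answer that, however often they are replicated. All four sets of cultures would be wasted.

GL2A7 can give just such empty lanes after PNGase F, in place of the core band. Experience varies between laboratories, so give the first two days to a pilot on spare control lysate. Compare a digest with an enzyme-free mock, probing with GL2A7, a LAMP-2 cytoplasmic-tail antibody of suitable isoform specificity, and C54H11 for LAMP-1 as a digestion control. Commit the replicates only once an antibody shows digested LAMP-2 at roughly 40–50 kDa.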